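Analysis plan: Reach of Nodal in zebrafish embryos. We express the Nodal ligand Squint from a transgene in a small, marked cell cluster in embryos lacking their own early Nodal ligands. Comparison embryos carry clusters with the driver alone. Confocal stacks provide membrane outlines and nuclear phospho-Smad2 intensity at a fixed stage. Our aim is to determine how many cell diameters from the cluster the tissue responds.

Staining differences around a source arise from signalling plus any side effects of overexpression, such as altered cell packing. Taking the farthest difference from the mutant baseline can therefore inflate the range.

We will drive the identical construct in maternal-zygotic oep mutants, which lack the essential Nodal co-receptor. They will have their own driver-only baseline, since background staining may differ between mutants. This pair takes priority over wild-type controls.

Genetic backgrounds will be matched. A blinded scorer will assign distances from outlines and average intensity per distance and embryo. We will begin with five embryos per group, adding more as their variance requires.

At each distance, we will calculate (ligand mutant with transgene − its baseline) − (oep mutant with transgene − its baseline), with a confidence interval across embryos. The range will be the farthest clearly positive distance, provided all nearer cells also respond.

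We will verify that cells touching oep clusters show no clear activation. The estimate assumes comparable side effects in both mutants and cannot exclude weaker responses farther out.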